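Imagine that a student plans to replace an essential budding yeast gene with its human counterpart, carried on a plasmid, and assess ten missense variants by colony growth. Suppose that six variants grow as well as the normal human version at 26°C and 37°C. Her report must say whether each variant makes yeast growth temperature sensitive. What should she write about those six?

Her two readings leave eleven degrees untested, and a negative call would cover that whole interval.

Question 1. Why doesn't growth at 37°C settle the matter?

Answer. A growth defect need not worsen steadily with heat. Budding yeast that depend on certain full-length boi1 alleles on plasmids grow at 26°C, fail at 35°C, and grow once more at 37°C. Her assay would miss their sensitivity.

Question 2. Should she expect the human variants to do the same?

Answer. The pattern is established for related boi1 alleles in the BY4741/2 background and is unproven for her protein. Whether the protein binds lipids, as Boi1 does, is no guide. She has grounds neither to predict a reversal nor to exclude one, so she needs to check.

Question 3. What should she do before reporting?

Answer. She should start by spotting dilutions beside the normal human version at 26, 30, 35 and 37°C, scoring after two days. Variants matching the control throughout can be reported as showing no defect at those temperatures. Any that fails on an intermediate plate where the control grows should be reported as temperature sensitive.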